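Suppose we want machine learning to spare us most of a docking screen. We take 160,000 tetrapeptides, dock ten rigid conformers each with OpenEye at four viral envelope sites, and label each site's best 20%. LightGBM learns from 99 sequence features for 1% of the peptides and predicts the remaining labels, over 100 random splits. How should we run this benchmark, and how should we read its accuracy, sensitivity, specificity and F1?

I count 6.4 million conformer dockings for the full screen, against 64,000 for a 1% sample. Each site's model gets 1,600 peptides, including about 320 positives, and sees each amino acid roughly 80 times per position. That should suffice for broad trends, and training should cost far less than docking.

Could the model be learning quirks of OpenEye's scoring and preparation? Quite possibly, especially as ten conformers sample a flexible tetrapeptide sparsely. But the aim is to replace this particular screen, so reproducing its quirks counts as success. Transfer matters only for claims about other software or real binding.

I would therefore run it as planned, taking each peptide's best conformer score, modelling sites separately, tuning within the training sample and testing on the other 158,400. I would read accuracy against the 0.80 obtained by rejecting everything, and F1 against roughly 0.20 for randomly picking a fifth. Sensitivity gives the fraction of good dockers retained, while specificity governs wasted docking. For illustration, 0.75 sensitivity and 0.94 specificity give about 0.90 accuracy and 0.75 F1, recovering three quarters of the hits while docking about a fifth of the library. The spread over 100 splits shows how much the training draw matters.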